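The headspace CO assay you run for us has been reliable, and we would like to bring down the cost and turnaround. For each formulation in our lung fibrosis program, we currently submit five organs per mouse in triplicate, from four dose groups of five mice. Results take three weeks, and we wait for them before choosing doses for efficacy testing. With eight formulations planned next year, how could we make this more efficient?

I'd stop waiting for tissue CO before choosing doses, unless you know it tracks antifibrotic response. Organs contain enough endogenous CO to hide a small, brief addition, so even a reliable assay can reject an effective dose or push dosing too high. This is mainly a concern with slow-release compounds, so check your past lung values against efficacy.

Otherwise, check tolerability and same-day carboxyhemoglobin, then run a small fibrosis pilot against CO-depleted controls. Advance the lowest tolerated dose that clearly reduces collagen or histology scores.

You can also trim the current 300 measurements per formulation.

1. Measure lung and blood first, using carboxyhemoglobin to track systemic exposure. Freeze the other organs for the formulations that advance, keeping any organ with a known safety concern in the first round.
2. Drop to duplicates, or singles if your existing data show that assay variation is small beside variation between mice. With singles, repeat about 10% as quality controls.
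3. Keep five mice per group, since they provide the real replication, though they will miss small CO rises. For closely related formulations, consider testing only low and high doses, with shared concurrent vehicle controls.
4. Book assay slots ahead and ask for lung results as soon as they are ready, because fewer samples won't shorten time spent in the queue.

Lung and blood in duplicate from all 20 mice comes to 80 measurements, a 73% reduction, and singles halve that again. Batching two or three formulations also saves setup costs, provided none sits waiting.

Before trimming, reanalyze your past datasets using only lung, any blood data and the first replicate. If your conclusions hold, go ahead. Keep the full panel for substantially different chemistry or a new route, and confirm stability in storage before banking organs for months.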